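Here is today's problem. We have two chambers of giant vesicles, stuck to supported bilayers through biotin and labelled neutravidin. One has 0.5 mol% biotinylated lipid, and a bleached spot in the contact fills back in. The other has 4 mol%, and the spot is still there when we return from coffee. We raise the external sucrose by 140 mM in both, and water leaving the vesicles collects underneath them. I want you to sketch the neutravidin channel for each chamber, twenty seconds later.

Both sketches need dark holes. You may have left the crowded contact bright, reasoning that stuck bonds must snap where they stand. But bleaching only asked whether thermal jostling moves them. A blister stretches bonds, creating a much steeper chemical potential gradient, and they slide intact toward places where the membranes are close.

What crowding changes is the pattern. Fractional penetration from the edge scales as √(D/(RKΔΠ)), with D the solute diffusivity in the gap, R the patch radius, K the membrane water permeability and ΔΠ the osmotic jump. Size and spacing scale as √(αz/K), with α the Darcy water mobility and z the gap height. Crowding lowers D and α, so give the dense contact small holes near its edge, and the sparse one larger, widespread holes. Leave out bright rims. These scalings come from theory and simulation, with only qualitative experimental support.

How would you test your sketch? Image lipid separately, match holes to domes, and sum the background-subtracted linker signal. A steady total supports sliding, while loss beyond photobleaching suggests breakage.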